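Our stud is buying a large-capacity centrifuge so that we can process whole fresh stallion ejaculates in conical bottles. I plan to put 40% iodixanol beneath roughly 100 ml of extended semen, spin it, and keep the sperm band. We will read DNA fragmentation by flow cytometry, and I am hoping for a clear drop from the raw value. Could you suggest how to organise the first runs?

Your reading will come from whichever cells float on 40%, and that includes dead and fragmented sperm, so expect little change.

Instead, bring extended semen to 30% with an equal volume of 60% stock, and layer it over 40% and under 20%. After 20 minutes at 1,000 × g, take the 20%/30% interface. With portions in 15 ml tubes, this ordinarily cuts fragmentation by about two-thirds and keeps just over half the sperm.

Whole ejaculates may separate differently. Use your first runs to check count, viability and fragmentation in every band against the unspun semen.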